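A test tuned to strong responders can make "less" look like "none".

Tumour cells in blood are counted by staining the protein cytokeratin. Directly labelled antibodies find cells rich in it but miss most that have little. Adding a bright secondary antibody recovers many of these.

Similarly, the antibody MEM154 recognises the V variant of a receptor on donor immune cells. Engineered cells carrying V can stain so faintly that they are assigned the other variant, probably because they display less receptor. Both stains were trusted on abundant targets.

**Exercise**

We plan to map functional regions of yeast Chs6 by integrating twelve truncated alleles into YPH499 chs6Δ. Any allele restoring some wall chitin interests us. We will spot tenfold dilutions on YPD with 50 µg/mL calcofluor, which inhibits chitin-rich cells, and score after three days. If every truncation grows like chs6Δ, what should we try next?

**Solution**

The plate separates two extremes, but we want the ground between them, where a real response may be too small to register. Partly active alleles correspond to the dim cells, and calcofluor to the stain, so useful truncations might be declared dead.

Unlike brighter staining, stronger dye is a poor remedy: YPD with 100 µg/mL can inhibit trafficking mutants that have gained no chitin. Keep 50 µg/mL and switch to synthetic complete medium, where cells reportedly make more chitin. Add 100 mL of 0.7 M potassium phosphate, pH 7.0, per litre of final medium to prevent dye precipitation. Include dye-free plates and the weakly restored chs6Δ apl6Δ strain. Since these alleles are untested, confirm candidates and doubtful negatives by measuring chitin.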